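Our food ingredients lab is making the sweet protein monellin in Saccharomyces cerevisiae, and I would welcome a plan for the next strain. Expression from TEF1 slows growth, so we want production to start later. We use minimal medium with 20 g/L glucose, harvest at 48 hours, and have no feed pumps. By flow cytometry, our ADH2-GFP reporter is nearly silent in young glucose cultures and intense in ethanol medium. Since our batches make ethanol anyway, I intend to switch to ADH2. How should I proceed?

I would build SSA1 first and HXT7 second, and carry ADH2 only for comparison. The ethanol your batches make does not recreate growth in ethanol medium. After the diauxic shift in minimal medium, ADH2 may deliver only around a thirtieth as much, possibly because the cells have little capacity for protein synthesis by the time it turns on. Let the batch itself decide, as follows.

1. Fit the shortlist to your schedule. SSA1 and HXT7 both climb through the shift, but SSA1 tops out at roughly 48 hours and HXT7 at roughly 24. Prefer HXT7 if you ever shorten the run to a day.

2. Integrate each promoter with GFP and a common terminator at a single site, so that gene dosage is equal. Add TEF1 as a benchmark and the parent without GFP as a reference.

3. Use your monellin medium, with 100 mM MES against acidification. Take samples in early growth, at about four-hour intervals around the shift, and through to harvest. Find the shift from glucose and ethanol assays, because it moves with inoculum and strain.

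4. Analyse 5,000 to 10,000 cells as soon as each sample is drawn. Using mean fluorescence and mean forward and side scatter, compute N = FL / sqrt(FSC × SSC). Plot 100 × (N / Nref − 1), where Nref belongs to the parent grown alongside.

5. Require both little early signal and plenty during production. A large fold induction can still mean very little protein. Remember also that GFP persists after transcription stops.

6. Replace GFP with monellin in the top two, and measure growth and titre together, since negligible expression would also cure your growth defect. Check early samples, because stress from a foreign protein could trigger SSA1.

Do not skip that last step. SSA1 is backed only by limited fluorescence evidence, and the order may change with rich medium or an ethanol feed.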